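A virologist would naturally assume that leaving an inhibitor in a culture throughout infection gives it the best chance to act. Yet a blocker of compartment acidification can leave final yield normal on that schedule, while sharply lowering it if first added during rapid replication. Cellular compensation is one possible explanation.

Similarly, zebrafish larvae can regain a kinase's activity over days of inhibitor treatment, despite daily replacement, perhaps by producing more kinase. Both cases show that prolonged exposure can conceal a strong acute response.

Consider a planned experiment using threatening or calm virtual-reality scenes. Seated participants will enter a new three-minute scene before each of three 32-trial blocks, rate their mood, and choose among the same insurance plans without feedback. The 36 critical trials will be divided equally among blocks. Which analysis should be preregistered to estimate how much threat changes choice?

The scenes are the renewed inhibitor, and choice is the response that might escape. Pooling would then resemble harvesting late, and would understate the acute effect. The resemblance establishes no shared mechanism, so it justifies only a check.

Repeated film inductions are known to be capable of sustaining ratings while their influence on choices falls away, so that three equal blocks may lose a third to a half of the effect. To check virtual scenes, pilot with counterbalanced items and plot choice differences by block. Unless these are stable, fill the first block with as many critical trials as essential fillers allow, and start the second with the remainder. Preregister a mixed-effects logistic regression with group, block and their interaction. Code the first block as zero, so that the group coefficient estimates the initial effect, and make that coefficient the primary test.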